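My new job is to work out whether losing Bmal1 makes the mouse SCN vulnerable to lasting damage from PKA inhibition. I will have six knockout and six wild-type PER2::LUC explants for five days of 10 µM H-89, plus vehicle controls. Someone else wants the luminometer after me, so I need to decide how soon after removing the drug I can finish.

The usual approach would be to change the medium once and stop when the wild types are clearly cycling, but that would make a delayed knockout look damaged. Wild-type SCN recovers immediately from chronic H-89. Bmal1−/− SCN usually restarts only after a second washout. I have only qualitative observations to go on for that, with no recovery frequencies, yet it is enough to set my schedule.

I will move all the membranes into new dishes of drug-free medium and keep recording. Any knockout that stays flat gets another transfer to fresh medium. The right gap has not been worked out, so I will try four days, followed by seven more of recording. I cannot tell whether the extra wash or the extra time is what counts, but this gives the slices both.

For scoring, I will fit the baseline and mark repeated peaks individually, because these knockouts are irregular even without drug, averaging roughly 18 hours between peaks.

I will hold the luminometer for eleven days after the first washout and judge lasting loss then.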